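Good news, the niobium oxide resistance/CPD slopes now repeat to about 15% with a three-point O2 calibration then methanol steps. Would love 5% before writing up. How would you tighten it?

My first change would be to expand the oxygen calibration to six or seven points, because a three-point fit has only one degree of freedom and one unsettled point can swing it. Space them logarithmically over the widest range that stays linear, say 0.2 to 20%, and run up and then down to expose drift. Span matters, since a 3 mV error is 15% of a 20 mV shift but 5% of a 60 mV one.

Before running more, see where your existing scatter comes from. If each fit is itself uncertain by about 15%, more points and span should help. If the fits are tight but disagree between runs, look at the conditions. Oxygen and methanol slopes that move together suggest temperature or film history, while scatter in methanol alone suggests water, incomplete recovery or adsorption on the tip.

Next, standardise the start and the settling. Give the film the same hour or two in dry air at operating temperature, and hold each step until CPD drifts by less than about 1 mV in ten minutes and resistance has levelled too. Average both signals over the same final window, and fit CPD against kT ln(R/R0). Keep total flow, tip spacing and position fixed, and temperature within a degree or two.

For methanol, hold background oxygen constant and return to baseline between steps. If you use a bubbler, thermostat it below room temperature, or switch to a certified cylinder if delivery still wanders. Repeat one oxygen point at the end to see whether methanol has changed the film or tip.

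Then do five runs on separate days. If the scatter stalls near 10%, that still gives a standard error of about 4.5% on the mean, and even 15% gets there with nine runs. Report both figures, and start writing now if your effect is much larger than the scatter.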